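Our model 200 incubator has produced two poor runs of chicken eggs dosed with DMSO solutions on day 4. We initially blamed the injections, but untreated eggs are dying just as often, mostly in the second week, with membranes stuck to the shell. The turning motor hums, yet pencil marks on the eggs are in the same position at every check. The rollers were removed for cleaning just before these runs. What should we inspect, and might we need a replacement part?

Most likely the rollers were not re-engaged with the drive after cleaning, so you may not need a part. Lack of turning fits both the stationary marks and the stuck membranes.

Unplug the incubator and check these in order:

- Make sure each roller is seated at both ends, the right way round, with its gear, belt or linkage engaged. Look for a clip or spacer left out during cleaning.
- Inspect the motor coupling for a loose grub screw, split sleeve or stripped teeth. Tighten it or replace the damaged piece.
- Check that the rollers move without binding and grip the eggs, and wash off any slippery residue.

Then mark the motor shaft, a roller and some dummy eggs, and film a full turning cycle under load. Wherever the movement stops is your fault. If the shaft stays still with the rollers disconnected, the motor or its gearbox probably needs replacing. Give the supplier the make, serial number, voltage and a photo of the motor label, since “model 200” alone may not identify it.

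Meanwhile, turn eggs by hand three to five times daily until day 18. Dry air also makes membranes stick, so independently confirm about 37.5°C and 50 to 55% humidity. Get a dozen untreated eggs through the second week before dosing again, and repeat both affected runs.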